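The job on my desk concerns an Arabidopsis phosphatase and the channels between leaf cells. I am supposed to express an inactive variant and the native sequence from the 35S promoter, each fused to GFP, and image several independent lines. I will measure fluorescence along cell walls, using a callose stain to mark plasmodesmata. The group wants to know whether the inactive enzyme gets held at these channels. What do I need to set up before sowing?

I need a second pair of constructs. My first instinct is that identical tags make a fair comparison, but an overproduced mutant can localize differently with different tags while its wild type looks unchanged. The known case is a ciliary kinase in Tetrahymena, and the evidence is qualitative. I cannot assume that it extends to a plant phosphatase, so I will check. Independent lines would show reproducibility, but every one would still carry GFP.

First, I will ask whether anyone has evidence placing the untagged variant at plasmodesmata. That would make the extra cloning less necessary. Without it, I will fuse both sequences to mCherry, which is monomeric and unrelated to GFP. Switching to YFP would only give me a close relative. The promoter, linker, fusion end and accession will stay the same.

Next, I will assay the mCherry wild type for phosphatase activity. I will choose lines with similar fusion levels, using a measure that works across tags, such as a blot against the phosphatase. Raw red and green brightness are not comparable, and unequal expression would leave any disagreement ambiguous.

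Then I will image all four side by side and plot intensity along the wall, through the callose spots. Under each tag, I will ask whether variant and wild type differ, judging peaks at channels separately from general spreading along the cell edge.

If the peaks appear with both tags, a peculiarity of one is unlikely, and retention deserves investigation, although strong expression may still play a part. If they appear with only one, I will call them tag-dependent without picking a winner. I would first try antibody staining of untagged variant expressed at that level, with null tissue to show background.

I will sow for all four constructs, and my localization claims will cover only the features that hold with both tags.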